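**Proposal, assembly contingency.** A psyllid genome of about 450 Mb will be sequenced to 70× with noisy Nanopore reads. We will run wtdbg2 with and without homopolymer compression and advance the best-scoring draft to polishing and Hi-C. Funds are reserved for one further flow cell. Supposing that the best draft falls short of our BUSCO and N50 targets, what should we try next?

**Review.** This paragraph takes the best single analysis as the limit of what the data can give. Where analyses differ in what they can detect, two disappointing results may be disappointing in different places, and jointly cover much more.

In aphid assembly, wtdbg2's two seed types can recover different genes and break at different sites, probably because they capture different overlaps, and merging can then improve on both. The evidence is narrow, so for a psyllid this is only a suspicion. If it holds, you could buy a flow cell to obtain sequence you had already assembled.

Make the first contingency a comparison of the existing drafts. Count the BUSCO genes complete only in the poorer one and divide by the number searched, for a rough ceiling on the gain. Align the two to find spanned breaks. If either test is encouraging, run quickmerge with the more complete draft as query, and try Flye alongside. At matched polishing stages, a merge worth keeping should exceed both inputs in completeness and contiguity, stay near the expected size and add little duplication.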